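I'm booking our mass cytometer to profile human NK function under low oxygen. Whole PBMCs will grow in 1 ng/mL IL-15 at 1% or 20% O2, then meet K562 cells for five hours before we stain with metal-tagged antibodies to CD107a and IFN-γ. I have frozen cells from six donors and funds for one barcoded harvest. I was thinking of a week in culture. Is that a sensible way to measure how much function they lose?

Harvest on day 3, when both responses should be lower in hypoxia, and keep the PBMCs whole, since enriched NK cells show little difference. By day 7, expect equal CD107a and higher IFN-γ in hypoxia, apparently because the oxygenated controls divide and lose cytokine output. Metal tags won't change that biology.

For each donor, divide the background-subtracted percentage positive at 1% by that at 20%, and show both values. Killing stays impaired at a week, so assess it through target death. Evidence for this timing is limited, so pilot both days by ordinary flow before booking.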